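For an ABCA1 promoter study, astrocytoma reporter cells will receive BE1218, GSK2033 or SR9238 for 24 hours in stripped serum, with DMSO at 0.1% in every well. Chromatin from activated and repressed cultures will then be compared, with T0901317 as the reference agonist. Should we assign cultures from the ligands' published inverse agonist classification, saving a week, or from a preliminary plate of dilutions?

Comments: Unequal solvent is no concern, since DMSO is matched throughout.

The weakness lies in borrowing a direction of effect from a class name. Closely related ligands can have opposing effects at one promoter, probably because each stabilises a different assembly of receptor and partner proteins.

Here BE1218 would be filed as repressing, although it partially activates this reporter while GSK2033 and SR9238 suppress it. Marks of active chromatin could then be attributed to repression. Support for that assignment is limited and earlier reports differ, so spend the week: neither label nor scaffold establishes the sign.

1. Run dilutions up to 1 µM under the study conditions, with vehicle and T0901317.
2. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle).
3. Seek supporting SRC1 recruitment to LXRβ, remembering that full recruitment can accompany partial induction.
4. At the working dose, assign positive responses to the activated group and negative ones to the repressed group.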